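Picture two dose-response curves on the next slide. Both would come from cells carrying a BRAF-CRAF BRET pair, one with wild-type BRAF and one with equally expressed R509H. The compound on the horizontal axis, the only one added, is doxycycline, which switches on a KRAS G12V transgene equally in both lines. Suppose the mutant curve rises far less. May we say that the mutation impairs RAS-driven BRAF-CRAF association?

Yes, we may. Think about when a pair of curves like this gets us into trouble. It happens when the compound acts by occupying BRAF's ATP site. R509H weakens the binding of representative type I inhibitors to the purified kinase domain, so a feeble response to one of those might reflect less bound drug, fewer dimers or both.

Now look at what we are titrating. Doxycycline acts on the transcriptional regulator that controls our transgene. Its job is to make the cells produce KRAS, and it does that equally well in the two lines. BRAF's affinity for an inhibitor enters nowhere between the dose and the signal. Both versions of BRAF receive the same stimulus, and association is the very thing we are reading.

So we analyze this in the ordinary way. Subtract the donor-only background, plot BRET against doxycycline, and compare the rise above uninduced cells across replicates. Given a reproducibly smaller rise, we conclude that R509H impairs RAS-driven association of BRAF with CRAF.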